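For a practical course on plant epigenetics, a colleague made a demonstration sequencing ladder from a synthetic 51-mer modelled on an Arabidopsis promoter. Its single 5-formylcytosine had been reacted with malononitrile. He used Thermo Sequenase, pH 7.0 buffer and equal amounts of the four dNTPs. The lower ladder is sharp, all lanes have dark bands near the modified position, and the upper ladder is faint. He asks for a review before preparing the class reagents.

The natural first move is to add dATP, since this adduct is known to read as T. That would darken the shared bands. They arise because the polymerase, which accepts both A and G at this site, pauses once it has inserted A.

He should instead cut dATP to 37.5 µM and raise dGTP to 150 µM, holding dCTP and dTTP at 75 µM. Each 10 µL tube needs 3 pmol primer, 4 pmol template and 2 U polymerase, followed by two hours at 60 °C. The matching terminators, in separate tubes, are 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP.

Students could mistake the adduct's ddGTP band for a template C. To identify it, he needs another lane with 112.5 µM 3,7-dideaza-ddATP, possibly custom synthesised, showing a strong band above a terminator-free control.

These conditions have only limited, qualitative support, so he should rehearse them. If that control still shows heavy pausing, he can decrease dATP and ddATP together, watching for fresh stops from dATP shortage.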